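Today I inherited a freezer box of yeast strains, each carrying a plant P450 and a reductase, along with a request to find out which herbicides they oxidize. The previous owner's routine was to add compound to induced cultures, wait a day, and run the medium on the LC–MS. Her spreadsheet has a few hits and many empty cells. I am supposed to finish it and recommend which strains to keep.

Before I discard anything, I need to know what an empty cell means. Was an enzyme known to oxidize that exact herbicide run the same way, and did it work? A hit on a neighboring compound tells me too little.

Nicosulfuron worries me most, since cultures can show nothing while their membranes hydroxylate it. Uptake is the suspected obstacle, and I do not know that changing the feeding would help. I will start it in microsomes, using 250 µg protein, 200 µM herbicide and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5, for 20 to 120 minutes at 28 °C. Maize CYP81A9 will be my positive control, with empty-vector and no-NADPH tubes for background.

Could I simply move everything to microsomes? No, because they can miss pinoxaden and clodinafop oxidation that cultures reveal. Wherever I have not validated a substrate in microsomes, a negative will get 24 hours of feeding beside empty-vector yeast, however good the expression looks.

I will add spreadsheet columns for format and matching positive control.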